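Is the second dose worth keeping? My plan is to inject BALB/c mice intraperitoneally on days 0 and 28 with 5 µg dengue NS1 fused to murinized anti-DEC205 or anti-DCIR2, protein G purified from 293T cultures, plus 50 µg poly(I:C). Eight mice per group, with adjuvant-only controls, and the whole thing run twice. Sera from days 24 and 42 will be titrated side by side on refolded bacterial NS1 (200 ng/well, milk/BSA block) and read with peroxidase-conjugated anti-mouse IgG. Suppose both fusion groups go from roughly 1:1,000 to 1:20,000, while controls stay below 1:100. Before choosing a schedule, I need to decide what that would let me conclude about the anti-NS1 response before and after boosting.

An indirect ELISA works best with a pure antigen that presents the epitopes the animal saw. Your mice see mammalian, glycosylated NS1, whereas the plate carries refolded bacterial protein, so some native epitopes may be missing. That could understate titres, but both bleeds meet the same coating, and an implausibly large specificity shift would be needed to manufacture a twentyfold rise. The different hosts also make shared contaminants unlikely to matter.

Could the carriers induce antibodies that bind the plate? Your adjuvant-only controls don't strictly exclude this, but murinized carriers should be weakly immunogenic, and the wells contain no mouse IgG as a target. Cross-reactivity persisting to 1:20,000 is very unlikely.

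Titres might also have climbed without boosting. However, the primary response to a small soluble dose should be near its plateau by day 24, so this could explain little of the rise. Only a prime-only group bled on day 42 would measure that contribution exactly.

You could conclude that one dose of either fusion induces NS1-binding IgG, and that titres are roughly twentyfold higher after boosting, very probably because of the second dose. Keep it if higher titre is your goal. These data would not establish durability, protection or an advantage for either receptor.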